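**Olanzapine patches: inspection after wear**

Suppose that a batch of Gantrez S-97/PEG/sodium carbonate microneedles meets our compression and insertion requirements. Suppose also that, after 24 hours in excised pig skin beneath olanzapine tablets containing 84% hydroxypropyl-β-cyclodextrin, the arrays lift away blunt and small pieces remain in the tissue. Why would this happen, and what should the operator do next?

This gel loses tips under tablets containing approximately 80% or more of that cyclodextrin, while keeping them under glucose. Two explanations remain untested: cyclodextrin may weaken the gel, or highly swollen gel may tear, with glucose limiting swelling.

1. Keep the cyclodextrin, because glucose gives no detectable olanzapine delivery.
2. Change to citric-acid-crosslinked PVA/PVP, because it withstands these tablets whatever the cause.
3. Test any other gel with its reservoir in hydrated skin for the complete wear time, because dry measurements miss this failure. Reject pairs that leave fragments.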